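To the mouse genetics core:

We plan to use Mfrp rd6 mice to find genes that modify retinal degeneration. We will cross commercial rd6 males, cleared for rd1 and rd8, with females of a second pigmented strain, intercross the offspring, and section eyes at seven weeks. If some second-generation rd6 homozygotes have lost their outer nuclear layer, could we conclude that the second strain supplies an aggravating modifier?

Your interpretation treats one parent as fully known, so that anything new must come from the other. Long-kept stocks can hold silent variants of their own, which become visible only in certain crosses. In fission yeast, a supposedly standard parent can carry an antidote to a spore-killing gene, and the killer is then wrongly judged to be weak.

Your assumed known quantity is the rd6 male. He could pass a recessive mutation to his offspring, and intercrossing would bring two copies together. You would credit the wrong strain, and might spend a year mapping a known disease allele.

So that result would not be enough. Commercially sourced rd6 mice can carry Pde6b rd10, and homozygotes lose the outer nuclear layer by six weeks. The rd1 assay cannot see it, because it targets exon 7 and rd10 is in exon 13. Send us DNA from founders of both strains for exon 13 sequencing, and cross only noncarriers. Also book optical coherence tomography at four and six weeks for litters bred within the rd6 stock. Severe thinning or detachment in some of those pups would point to a second mutation already in that stock.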